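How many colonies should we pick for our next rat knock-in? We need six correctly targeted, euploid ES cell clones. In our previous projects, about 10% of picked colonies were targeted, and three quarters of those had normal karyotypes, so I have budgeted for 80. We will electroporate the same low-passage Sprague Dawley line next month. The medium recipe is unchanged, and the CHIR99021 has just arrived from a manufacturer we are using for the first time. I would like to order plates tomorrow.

Your figure of 80 depends on a euploidy rate earned with the previous manufacturer's inhibitor. Another source can leave you with half as many euploid cells, or fewer, within about a week. Low passage number, a good purity certificate and vigorous colonies do not rule this out. Nobody knows how common such products are, so measure yours before electroporating.

Hold the targeting stock in the established medium. Take one karyotyped vial and grow half with each manufacturer's CHIR99021 for three passages or more. Have someone unaware of the labels read about 55 G-banded metaphases per half, enough to detect a 25-point fall about four times in five.

Accept the newcomer only if it meets your injection standard and the 95% interval for the difference excludes a fall you cannot afford. Read more spreads if that is unclear. If it fails, use the previous product and unexposed cells.

Then calculate picks as 6/(0.10 × p), using the fresh euploid fraction p and assuming clones follow the bulk culture. Halving your old rate would mean 160 picks. That yields six only on average, so add a reserve.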